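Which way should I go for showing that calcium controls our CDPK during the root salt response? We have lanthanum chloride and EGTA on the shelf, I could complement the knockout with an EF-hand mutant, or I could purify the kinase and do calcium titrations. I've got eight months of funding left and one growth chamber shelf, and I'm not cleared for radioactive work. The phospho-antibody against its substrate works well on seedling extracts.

Go with EF-hand complementation, read out with your phospho-antibody, because it tests calcium sensing by your kinase in roots. Change the conserved position 12 glutamate in each functional loop to alanine, and transform the knockout with tagged mutant and wild-type constructs under the native promoter.

Assuming Arabidopsis, starting now gives you selectable T2 seedlings in five to six months, so skip homozygotes. Compare three expression-matched lines per construct with the knockout, sampling roots after 0, 5, 15 and 30 minutes in 150 mM NaCl. Sensor mutations can sometimes loosen autoinhibition, so check that the mutant's signal at time zero is no higher than wild type's before calling it simply calcium-blind.

Meanwhile, confirm that the signal drops in the knockout, and try 30-minute pretreatments with 1 mM lanthanum or 5 mM EGTA as supporting evidence. Use phosphate-free medium, since phosphate precipitates lanthanum.

If transformation stalls, titrate calcium against both purified kinases using unlabelled ATP and your antibody.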